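A worm that makes no large stress granules in its gonad core after heat shock might seem to need more heat. It may simply have grown up at 24°C instead of 20°C. Warm rearing nearly abolishes these granules, possibly through acclimation.

Yeast can mislead similarly. Azide added straight to a growing culture slows intracellular particles far more than the same dose given after a sugar-free wash, probably through stronger acidification. In each organism, earlier handling changes the response to a fixed challenge.

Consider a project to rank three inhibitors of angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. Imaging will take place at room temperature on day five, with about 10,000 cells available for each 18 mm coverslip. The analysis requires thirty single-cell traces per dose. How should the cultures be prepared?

The challenge is specified, but the days leading up to it are left open, and states acquired during growth can persist through a measurement. Angiotensin corresponds to the heat or azide, and plating density to the rearing or wash. Even spreading would give about 40 cells/mm². The analogies cannot say what that does, but sparse cardiac fibroblasts are known to become myofibroblast-like within about five days, by an unknown mechanism. Release weakens and entry can vanish, leaving a good inhibitor nothing to inhibit.

Treating all coverslips alike is therefore insufficient. They must also be dense, provisionally above 300 cells/mm². After 24 hours of pre-plating, resuspend at 1,000 cells/µL and place 10 µL on each dry coverslip, no more than 6 mm across. Incubate humidified for one to two hours before adding 1–2 mL of medium. Take traces from small regions within individual cells, avoiding the patch's rim.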